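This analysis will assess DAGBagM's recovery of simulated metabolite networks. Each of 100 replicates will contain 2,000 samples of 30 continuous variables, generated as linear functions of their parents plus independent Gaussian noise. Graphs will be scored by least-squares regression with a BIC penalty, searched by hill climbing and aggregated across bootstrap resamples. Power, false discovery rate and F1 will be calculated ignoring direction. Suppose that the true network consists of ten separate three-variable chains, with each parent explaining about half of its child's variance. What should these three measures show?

Power should be essentially 1, the false discovery rate should be low, roughly 0.1 or less, and F1 should be about 0.95 or higher.

The true network has 20 edges among 435 possible pairs. A parent that explains half of its child's variance has a correlation with it of about 0.71. With 2,000 samples, including that edge improves twice the log likelihood by roughly 1,400, against a BIC penalty of about 7.6. True edges should therefore be found in virtually every resample. The two ends of each chain will correlate at about 0.5, but they are independent given the middle variable, so the score favours leaving that shortcut out. The data cannot distinguish a chain from its reverse or from a fork, but this costs nothing when direction is ignored.

Heavy-tailed or skewed noise could make a least-squares score less reliable. Here, however, the data are generated with linear effects and independent Gaussian noise, exactly as the score assumes, so that concern has no bearing on these results.

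The few errors should be extra edges. An unrelated pair clears the BIC penalty by chance about 0.6% of the time, which suggests roughly two false edges in a single search of the original data. Hill climbing may also occasionally keep a shortcut after orienting a chain badly. Bootstrap aggregation should remove many unstable edges, although the strongest chance correlations will persist across resamples. For scale, recovering all 20 true edges with one false edge gives a false discovery rate of 0.05 and an F1 of 0.98, while two false edges give 0.09 and 0.95.

We will report the mean and spread of each measure across the 100 replicates. Values in this range will show that DAGBagM recovers the connections of a sparse network with strong linear effects. Substantially lower power or F1 would prompt a check of the simulation and edge-counting code.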